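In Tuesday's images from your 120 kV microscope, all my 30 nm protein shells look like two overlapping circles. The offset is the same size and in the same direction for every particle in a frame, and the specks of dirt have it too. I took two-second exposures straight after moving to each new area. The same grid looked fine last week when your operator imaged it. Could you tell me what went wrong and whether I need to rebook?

Most likely the stage was still settling when you took the exposures. Because the dirt is doubled in the same way as the shells, the whole image must have moved, and your sample is probably fine. Steady drift gives a smear, while a small jump partway through an exposure gives two distinct outlines.

You will probably need a short repeat session with the same grid. First check whether the camera saved movie frames, since aligning them or discarding those before the jump may rescue the images. Single doubled exposures will do for rough counts, but not for sizes or figures.

For the next session, I suggest the following:

1. Let the holder settle for about ten minutes after insertion, making sure beforehand that the grid is firmly clamped.
2. Wait 20 to 30 seconds after each stage move, or longer after a large one. Watch a speck of dirt in the live view and expose once it is still.
3. Use exposures of 0.5 to 1 second with a slightly brighter beam, or turn on drift correction if available.
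4. At the first area, take one image immediately and another after 30 seconds with identical settings. If only the first is doubled, waiting is all you need.

If the doubling persists, try an intact square well away from any tears, because damaged or charging film can move under the beam. Working near a grid bar and illuminating the area with a spread beam for a minute usually steadies it. If it happens everywhere despite waiting, ask the operator to try a test grid while you are there, so that we can check the holder, vibration and beam stability.

An hour should be enough. Send us two or three of Tuesday's original files when you book, and ask for the operator to join you for the first few images.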